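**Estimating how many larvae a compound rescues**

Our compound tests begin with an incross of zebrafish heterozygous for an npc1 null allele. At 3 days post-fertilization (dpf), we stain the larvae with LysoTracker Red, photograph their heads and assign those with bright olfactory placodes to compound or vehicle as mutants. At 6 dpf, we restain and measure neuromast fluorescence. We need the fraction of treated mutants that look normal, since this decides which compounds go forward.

A hasty sort inflates the rescue rate. Freshly stained mutants barely outshine their siblings, so healthy fish enter the wells and later look cured. Select by dye retention instead.

1. Stain for one hour in 1 µM LysoTracker Red in darkness, including known wild types as a reference for fading.
2. Rinse three times to remove free dye.
3. **Hold the larvae in dye-free egg water for two hours, dark, at 28.5°C.** Sibling placodes fade while mutant placodes stay bright. Rinsing alone cannot create this contrast.
4. Inspect the wild types. If they still glow, change the water and wait, because siblings will be glowing too.
5. Under 0.16 mg/ml tricaine, keep larvae with strongly fluorescent placodes, then rinse and plate them. Expect about a quarter, since many more suggests incomplete washout.
6. After the readout, genotype the larvae, especially apparent rescues, because an occasional sibling gets through and evidence for the sort is limited.

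Divide normal-looking confirmed mutants by all confirmed mutants, and compare compound with vehicle. Neuromasts touch the water directly, so their rescue does not establish systemic benefit.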